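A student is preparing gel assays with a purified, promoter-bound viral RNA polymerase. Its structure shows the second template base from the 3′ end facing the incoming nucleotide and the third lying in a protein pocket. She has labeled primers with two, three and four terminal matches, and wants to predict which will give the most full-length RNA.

A band arises when a primer seats in the active site and is extended. Let the fixed template place base p at the incoming-nucleotide site. A primer with k matches overshoots by k − p bases. Any overshoot here requires a pocketed base, so predicted duplex stability misleads. Weak extension may persist until the NTP matching p is supplied and probably outcompetes the primer, even without making unprimed RNA. Therefore start with k = p, here two. Because competition is only inferred, test without that NTP, with it, and with all four, shortening the overlap if product disappears.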